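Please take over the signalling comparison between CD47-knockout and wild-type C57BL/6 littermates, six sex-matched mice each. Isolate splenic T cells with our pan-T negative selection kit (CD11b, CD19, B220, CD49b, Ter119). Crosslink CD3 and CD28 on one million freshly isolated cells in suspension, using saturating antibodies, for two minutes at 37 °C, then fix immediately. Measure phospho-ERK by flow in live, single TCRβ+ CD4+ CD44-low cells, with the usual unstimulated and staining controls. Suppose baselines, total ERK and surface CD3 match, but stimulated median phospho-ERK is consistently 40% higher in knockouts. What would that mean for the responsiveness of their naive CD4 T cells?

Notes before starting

What could give me a 40% difference without the naive cells themselves responding differently? Negative selection assumes that the depletion markers behave alike in both genotypes. Nothing in this cocktail targets CD47, and resting naive CD4 cells should essentially lack all five markers in either group. Knockout spleens may differ in dendritic cell and memory T cell content, but gating on TCRβ+ CD4+ CD44-low singlets deals with most of that. Residual regulatory cells should be too few to shift the median so far.

CD47 also protects cells from phagocytosis through SIRPα, which would wreck a comparison involving transfer into wild-type hosts. Here there is no host, most myeloid cells are removed, and I fix after two minutes. Selective clearance has no real opportunity. Its effects on integrins would concern me on coated plastic or with antigen-presenting cells, but antibody crosslinking in suspension needs neither spreading nor a synapse.

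Could the knockouts simply be receiving more stimulus or starting higher? The antibodies are saturating, and surface CD3, baseline phosphorylation and total ERK all match, so those explanations have little support. ERK activation in T cells is rather switch-like, so a higher median could reflect more cells responding as well as more signal per responder. Either counts as a greater response at two minutes, and the histograms I collect anyway will show which it is.

That leaves the scope of the claim. These cells developed without CD47, so the difference could have been acquired in the animal, and one early measurement says nothing direct about proliferation or antigen sensitivity. Neither limit undermines the comparison I was asked to make.

I will run it as written. Given a consistent result across six littermates per genotype, I would be fairly confident that naive CD4 T cells from CD47-knockout mice are more responsive to CD3/CD28 crosslinking at the level of early ERK activation.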